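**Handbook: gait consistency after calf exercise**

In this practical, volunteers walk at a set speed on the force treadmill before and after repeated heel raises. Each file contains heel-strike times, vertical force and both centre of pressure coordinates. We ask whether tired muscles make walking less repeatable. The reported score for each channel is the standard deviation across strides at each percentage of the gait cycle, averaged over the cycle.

1. Use one stride as the analysis window for all three channels. A shared window becomes a concern when fitting divergence exponents, because neighbouring trajectories keep separating for longer in centre of pressure than in vertical force. This score measures spread at matching gait phases, so it involves no rising curve or fitted slope.
2. Cut the records at successive heel strikes of the same foot. This gives every cycle the same starting event.
3. Remove cycles with faulty event detection and retain equal numbers before and after exercise. Misaligned cycles inflate the spread, and equal counts keep precision comparable.
4. Interpolate each cycle to 101 points, covering 0–100%, so that strides of different duration line up.
5. Calculate the standard deviation across cycles at each point, then average those values. This weights the whole cycle evenly.
6. Compare each volunteer's two scores channel by channel, since force and position have different units. Describe the result as variability, because it does not measure how quickly a disturbance grows.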